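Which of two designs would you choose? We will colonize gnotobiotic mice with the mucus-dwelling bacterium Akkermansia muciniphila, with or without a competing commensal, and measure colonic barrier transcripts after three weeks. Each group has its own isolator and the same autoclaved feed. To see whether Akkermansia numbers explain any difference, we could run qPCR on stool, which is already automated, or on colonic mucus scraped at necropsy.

Think about how each sample is produced. One contains whatever has come loose, and the other contains what has remained against the tissue. Wherever a population is judged by its losses, a fall in residents may go unnoticed, since the amount released needn't fall in step.

If the competitor crowds Akkermansia out of the mucus while stool counts hold, you would see altered transcripts at apparently equal abundance. You might then claim that it changes Akkermansia's metabolism or acts directly on the host.

This is a suspicion borrowed from Tritrichomonas. There, co-infection can cut cecal burden without cutting fecal copies, probably because feces underrepresent mucus-associated protists. Cecal burden tracks the ileal tuft transcripts, although qPCR of the adjacent ileal contents is unreliable, so nearness alone doesn't guarantee a good sample. Choose the scrapings, but first confirm that they amplify reproducibly. Then take a fixed length of colon from every mouse, keep matched stool, and plot expression against both counts. Pursue another mechanism if the groups remain apart at similar mucosal burdens.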